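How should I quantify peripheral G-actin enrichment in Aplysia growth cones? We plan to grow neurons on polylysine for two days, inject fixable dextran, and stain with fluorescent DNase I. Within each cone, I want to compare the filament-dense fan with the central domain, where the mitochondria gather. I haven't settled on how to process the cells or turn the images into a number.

Uneven injection is the usual worry, but dextran loading cancels when you compare regions within one cone.

The harder issue is letting all the bound probe stand for one molecular form. Whenever several things give the same response, the one you name gets too much credit. Plant sugar engineers meet this when they read lost binding of a sugar-recognizing lectin as successful fucose addition, although chains missing the recognized sugar also fail to bind.

DNase I labels filament pointed ends and mitochondria besides monomers. You might expect the fan to suffer most, but in Aplysia, on modest evidence, the non-extractable signal is greatest centrally. A plain DNase I/dextran ratio thus probably undersells your enrichment.

Prepare two sister groups of roughly twelve cones. Fix one in formaldehyde before permeabilizing. Extract the other alive for 3–5 minutes with 1% Triton X-100 in 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000 and 10 µM each of phalloidin and taxol, adjusted to about 1000 mOsm. Wash once and fix. Stain both with 5 µg/mL DNase I and image identically. Calculate enrichment from the fixed-first ratios, and report beside it each region's mean extracted DNase I intensity divided by its fixed-first intensity.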